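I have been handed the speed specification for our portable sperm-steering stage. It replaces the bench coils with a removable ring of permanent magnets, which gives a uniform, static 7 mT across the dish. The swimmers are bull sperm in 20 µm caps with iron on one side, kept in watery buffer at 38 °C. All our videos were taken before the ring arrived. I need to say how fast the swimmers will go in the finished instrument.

I could copy the existing speed, since a uniform field doesn't pull. But the ring will restrain head yaw just as coils do, which probably reshapes the flagellar wave. Each beat should carry the cell farther at about the same frequency.

I'll provisionally specify 1.6 times the recorded speed. That factor rests on little evidence, so I'll follow individual swimmers with the ring fitted, removed and refitted, comparing speed, beat frequency and distance per beat. The gain should come and go. I'll also watch empty caps for drift, in case stray gradients are pulling them.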